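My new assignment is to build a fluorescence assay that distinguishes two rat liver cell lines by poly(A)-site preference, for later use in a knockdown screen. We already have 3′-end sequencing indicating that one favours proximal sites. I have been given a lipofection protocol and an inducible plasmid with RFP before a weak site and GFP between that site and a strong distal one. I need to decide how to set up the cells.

I should integrate the reporter with piggyBac before comparing these lines. Lipofecting and reading straight away would be quicker, but a transient reporter can make lines look similar even when their own genes behave differently. I would get no warning from the usual checks, since site swaps and cleavage inhibitors could still work perfectly. Genomic copies may recover the contrast I need.

Could I just match expression levels? I cannot count on that. Chromatin, elongation rate and copy number are all possible explanations, and none is established.

So I will deliver transposase with the transposon, providing rtTA and a marker, and establish three polyclonal pools per line. A version missing the weak site gets the same treatment. I will allow around two weeks for selection and plasmid loss, then two days of doxycycline. From each pool's median log2(RFP/GFP) in RFP-positive cells, I will subtract its line's control.

The line that favours proximal sites in our sequencing should score higher. With so little evidence on how widely this holds, I want that agreement before screening.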